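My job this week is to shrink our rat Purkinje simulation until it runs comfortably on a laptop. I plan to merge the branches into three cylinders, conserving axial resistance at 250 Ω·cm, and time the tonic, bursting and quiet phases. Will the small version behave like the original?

Merging that far shortens the dendrites and removes tonic firing, and extra load won't restore it. I need a thin compartment with dendritic channels between soma and cylinders, starting 400 µm long and 3 µm across. I'll multiply dendritic capacitance, calcium shell depth, and channel, pump and exchanger densities by C, the original-to-reduced dendritic area ratio, counting the insert. Then I'll tune its length against all three phases, going longer for absent tonic firing and both ways for absent bursts. Finally, I'll refit potassium accumulation to the original tonic duration, starting from its rate coefficient divided by C.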